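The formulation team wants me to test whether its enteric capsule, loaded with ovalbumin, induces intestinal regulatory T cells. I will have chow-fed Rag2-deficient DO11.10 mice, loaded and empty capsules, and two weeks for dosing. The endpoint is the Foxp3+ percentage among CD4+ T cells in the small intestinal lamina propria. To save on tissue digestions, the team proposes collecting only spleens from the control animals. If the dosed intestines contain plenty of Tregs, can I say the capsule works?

The Tregs in a dosed intestine comprise whatever was there anyway plus whatever the treatment added. In this strain, the first part can be substantial as a proportion. Chow-fed animals that have never received ovalbumin can outdo wild-type mice in gut Foxp3+ percentage, with a thymus devoid of Tregs and a spleen nearly so. A capsule that released nothing could pass the proposed test.

Why would those cells be there? Diet accounts for part of it. The receptor may cross-react with something in food or microbes, or a few cells supported by chow-dependent metabolites may fill a niche that has no competing Tregs. Both are only possibilities, and I don't have to choose, because the control I need is the same under either.

I will start with our own colony, since reports from different labs don't all agree. In untreated mice on our chow, I will compare lamina propria with spleen, scoring Foxp3 among live CD4+ cells that stain for the transgenic receptor. A distinct surplus in the gut will show what spleen-only controls would hide.

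Next I will randomize littermates to loaded or empty capsules, with one dosing schedule and one base diet. I will digest the same length of small intestine from every mouse and apply identical gates. The effect of delivered ovalbumin is the loaded group's mean percentage minus the empty group's.

If I need a lower baseline, I will rear both groups on purified casein diet from before weaning. That brings the background down in this tissue, though some Tregs remain and the empty capsules stay in the design. If the team wants to claim fresh conversion, one option is to put sorted naive Foxp3-negative cells into congenically marked wild-type recipients before dosing.

I am budgeting digestions for every animal, and I will call the capsule effective only if it beats the empty one in the intestine.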